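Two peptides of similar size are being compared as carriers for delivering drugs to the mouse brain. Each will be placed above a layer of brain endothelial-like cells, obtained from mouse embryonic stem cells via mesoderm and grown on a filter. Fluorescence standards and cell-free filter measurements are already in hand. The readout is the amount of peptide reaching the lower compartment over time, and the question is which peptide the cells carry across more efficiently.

Peptide travels through cells or between them, so filter-corrected permeability is P = T + L, transport plus leak. The measured ratio, (T₁ + L)/(T₂ + L), approaches one when leak dominates. We must therefore minimize L, which falls as electrical resistance rises.

Collagen IV/fibronectin roughly doubles resistance relative to laminin-511, so coat with it. Resistance also climbs for about a week in these cells, leaving L large at the 48 hours customary for human cultures. Hence feed daily, maintaining retinoic acid, and compare peptides on the plateau, around days 5–10. That window is established for only one line, so verify it with daily readings.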